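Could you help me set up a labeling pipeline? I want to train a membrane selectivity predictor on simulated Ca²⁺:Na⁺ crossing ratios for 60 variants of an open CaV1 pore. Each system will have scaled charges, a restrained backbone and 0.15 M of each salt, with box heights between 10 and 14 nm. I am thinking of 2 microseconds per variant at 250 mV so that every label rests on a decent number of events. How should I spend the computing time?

Spend it on fewer variants and longer runs near 100 mV. The parent model's calcium preference drops from tens to one at that voltage to roughly even at 200 mV, perhaps because the field undermines calcium's block of sodium. Labels gathered at 250 mV could teach your predictor that selective pores are unselective.

First, set each input field to 100 mV divided by the product of the scaling factor and that system's box height. One shared field would give your variants different effective voltages.

Second, budget tens of microseconds per variant. For pores like the parent, expect only about one sodium crossing in ten microseconds. Store both counts and a confidence interval, so that training can allow for rough labels, and describe the target as simulated selectivity at 100 mV, which is not the physiological value.

Third, run a varied subset at 250 mV too, since mutations may shift the threshold. Accept faster labels only where narrow intervals show agreement. Begin production with the parent and five variants at 100 mV.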